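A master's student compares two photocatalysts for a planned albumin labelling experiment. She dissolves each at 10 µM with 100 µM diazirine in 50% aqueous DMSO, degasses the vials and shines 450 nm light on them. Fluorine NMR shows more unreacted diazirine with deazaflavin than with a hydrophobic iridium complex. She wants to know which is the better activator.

**Do her spectra establish that deazaflavin is inferior?**

They do not. In light, it transforms DMSO into dimethyl sulfone and perishes faster, so the shared solvent biases the result.

**What should she change?**

She should rerun deazaflavin in PBS containing just the 2% DMSO from her stocks, ideally beside water-soluble iridium. That medium also matches her albumin experiment.

**How large is the bias?**

Too little evidence exists to give a correction factor. She can measure it by comparing deazaflavin time courses in both solvents, starting at one minute.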